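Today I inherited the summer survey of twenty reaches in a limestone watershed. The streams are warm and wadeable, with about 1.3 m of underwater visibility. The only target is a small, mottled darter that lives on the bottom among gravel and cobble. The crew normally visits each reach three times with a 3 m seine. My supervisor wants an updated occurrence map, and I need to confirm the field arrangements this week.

Would the net cost me records? It would if I were after minnows or bass swimming in plain view, since snorkelers find those more often even at around 1 m visibility. But my fish is camouflaged against the bed, and snorkeling has no clear advantage for small darters, though evidence there is thin.

I'll keep the seine and the three visits. As usual, I'll log clarity, depth, velocity and temperature, estimate per-visit detection p with an occupancy model, and add visits if the chance of three misses, (1 − p)³, is still high.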